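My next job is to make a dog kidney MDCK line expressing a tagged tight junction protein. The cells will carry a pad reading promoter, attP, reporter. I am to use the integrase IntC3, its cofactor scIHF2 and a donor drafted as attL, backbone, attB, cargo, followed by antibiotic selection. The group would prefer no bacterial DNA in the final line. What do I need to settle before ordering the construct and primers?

My first instinct is to assume that the donor's two recombination sites react, drop the backbone and leave a cargo circle to enter through attB. I can't build the screen on that. In Expi293F cells with an SH3RF3 pad, the same proteins and an 11 kb antibody donor give selected, targeted clones that mostly contain everything, inserted through attL. I don't know that dog cells will do likewise, but if so, an attB screen would hide most of my integrants.

So I need three drawings. The attL version reads promoter, attP, backbone, attB, cargo, attL, reporter. The others show the full plasmid entering through attB and the backbone-free circle entering.

I'll test the selected pool first. A promoter primer with a backbone primer will detect attL entry, and the same primer with one at the cargo's start will detect attB entry. Parental DNA will be my negative control, and I'll make an attB-only integrant as the attB positive. I must size and sequence the bands, since the cargo reaction could stretch across backbone.

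With only attL bands, I'll adopt the first drawing, though I must still exclude a backbone-only insert. With only attB bands, I'll use the other drawings and look for backbone. Both kinds would mean typing every clone twice. No bands would send me back to the primers, integrase activity and random insertion.

I'll pick generously, given that roughly two thirds of resistant, correctly fluorescent colonies are untargeted in the Expi293F system. Each candidate needs both junctions sequenced, internal PCRs for order, and a copy number Southern using 20 μg of DNA and a fragment running into flanking genome.

That leaves the bacterial DNA. Dropping attL wouldn't help, because an attB-only plasmid also goes in whole. If my clones test positive for backbone, Cre excision is my first thing to try, although it is unproven here. I'll order the donor with same-direction loxP sites flanking the backbone and keep only clones in which I confirm its absence.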